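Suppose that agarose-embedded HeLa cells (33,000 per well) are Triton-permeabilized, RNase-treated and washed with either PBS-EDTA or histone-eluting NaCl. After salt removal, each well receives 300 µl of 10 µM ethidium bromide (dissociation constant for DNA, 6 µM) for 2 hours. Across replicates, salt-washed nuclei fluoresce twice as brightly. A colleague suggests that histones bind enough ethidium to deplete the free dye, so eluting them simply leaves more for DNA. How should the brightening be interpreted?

Let's count molecules to see whether histones could drain the well. We add 3 nmol of ethidium. At roughly 15 pg of DNA per cell, we have 0.5 µg of DNA and a similar mass of histone, or about 5 pmol of octamers. The DNA offers roughly 0.3 nmol of intercalation sites, so it takes up at most a tenth of the dye.

At 10 µM free dye, site occupancy is about 10/16, or 0.63. To halve that, we must pull free dye down to 2.7 µM. Histones would have to capture over 2 nmol, roughly 450 molecules per octamer, although both they and ethidium are positively charged. Even a generous ten per octamer removes under 2% of the dye.

Could our handling create the difference? Residual Triton micelles, agarose and the well surface can hold some dye, but both groups share them, and washing removes most detergent. RNase removes a competing fluorescent target in both, and salt stripping any leftover RNA would dim those nuclei. Leftover NaCl would weaken intercalation, again the wrong direction. EDTA removes competing divalent ions and suppresses nucleases, but both groups end up in the same staining solution. Two hours is ample for diffusion through a thin gel.

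We should also ask what else salt does to the nucleus. It extracts nonhistone proteins, lets DNA spread into a halo and releases the negative supercoils held by nucleosomes. Spreading cannot double integrated fluorescence, while the released supercoiling favours initial intercalation and is itself a consequence of histone loss.

So we read the brightening as roughly twice as much ethidium intercalating at nearly the same free concentration, because nucleosomes had restricted binding to the DNA. Dye depletion cannot explain it, although this comparison does not separate steric shielding from constraints on DNA unwinding.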